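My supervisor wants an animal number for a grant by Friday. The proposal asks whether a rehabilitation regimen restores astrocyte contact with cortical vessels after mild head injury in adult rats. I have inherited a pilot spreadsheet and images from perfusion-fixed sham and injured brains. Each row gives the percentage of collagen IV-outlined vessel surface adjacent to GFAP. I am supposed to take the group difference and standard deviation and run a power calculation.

Required sample size scales roughly with variance divided by the squared difference, so I need to trust those percentages first. In rat brain fixed this way, collagen IV is often faint or absent along the most heavily GFAP-wrapped vessels, in shams too, and pepsin does not reliably fix it. The spreadsheet probably understates coverage. If the groups lose different shares of surface, my effect size is distorted as well. The evidence is only qualitative, so I have no correction factor, and rethresholding cannot recover unstained stretches.

Friday's number will be marked provisional and based on collagen-positive segments only. I will budget for a new pilot with an independent vessel label. A cold-perfused fluorescent dextran–acrylamide cast is a candidate, though its support comes from limited mouse work. In mice, tomato lectin can miss over a third of vessel area, and fluorescent gelatin can depress GFAP-positive area.

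After verifying continuity through dense GFAP and normal GFAP staining, I will calculate each rat's contacted surface over total surface at one fixed contact distance. Those values will feed the final power calculation.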